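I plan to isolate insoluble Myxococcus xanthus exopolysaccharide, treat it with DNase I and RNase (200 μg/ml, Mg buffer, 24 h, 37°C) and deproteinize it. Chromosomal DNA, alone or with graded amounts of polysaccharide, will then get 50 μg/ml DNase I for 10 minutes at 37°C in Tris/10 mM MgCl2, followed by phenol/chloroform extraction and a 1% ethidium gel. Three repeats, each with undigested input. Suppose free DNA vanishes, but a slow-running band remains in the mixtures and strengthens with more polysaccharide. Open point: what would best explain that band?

Let's follow the DNA from both possible sources. The polysaccharide starts with some native DNA, and any survivor would increase with the amount we add. But it has already faced four times the DNase concentration for 144 times as long, nominally almost 600 times the assay exposure. Enough long DNA to give a visible band is unlikely to remain, and deproteinization removes the pretreatment enzyme.

Next we add chromosomal DNA. Free molecules are digested to fragments too small to show, while molecules associated with polysaccharide may be less accessible. Could the polysaccharide simply disable the enzyme by taking up magnesium? It would have to remove most of 10 mM, which is unlikely at ordinary loadings, although some enzyme adsorption remains possible.

At extraction, insoluble polysaccharide can carry bound DNA into the interphase. That loses signal, so it would make us underestimate survival. What reaches the gel stains with ethidium, which responds far more strongly to DNA than to polysaccharide.

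We therefore best explain the band as added chromosomal DNA protected from DNase I by the polysaccharide in a dose-dependent way, probably through binding. Migration alongside the undigested input would indicate large surviving fragments, and a polysaccharide-only lane would cheaply confirm their source.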